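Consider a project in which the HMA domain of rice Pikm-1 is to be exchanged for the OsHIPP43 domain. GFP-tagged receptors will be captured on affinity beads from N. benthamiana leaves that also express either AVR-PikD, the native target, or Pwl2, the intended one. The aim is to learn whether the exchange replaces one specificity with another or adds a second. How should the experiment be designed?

Begin with how an effector reaches the eluate. It can stick to the beads or tag, associate with the integrated domain, or associate with the rest of the receptor. Either association may be direct or bridged by other proteins. All these routes produce the same band.

A swap replaces only the integrated domain, so even a perfect switch need not remove the old band. That is the case here: AVR-PikD comes down with the chimera, and with Pikm-1 lacking the domain altogether, yet does not activate the chimera. Counting bands would wrongly give two specificities. The design follows from separating the routes and then measuring recognition itself.

1. To see what happens without the domain, fuse the CC domain directly to the NB-LRR domains. Build this alongside the chimera.
2. To expose background sticking, add an unrelated GFP-tagged bait.
3. Since band strength also depends on abundance, test both effectors with these two baits, the wild type and the chimera at matched inputs.
4. Provided the unrelated bait is blank, read similar AVR-PikD bands with chimera and deletion as showing that the rest of the receptor is enough. A stronger or sole chimera band implicates the new domain or a misfolded deletion.
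5. To examine the domain alone, purify it and measure binding. Pwl2 binds and AVR-PikD does not detectably, although its interaction with OsHIPP43 in yeast two-hybrid assays leaves a weak contribution possible.
6. Since none of this measures signalling, score cell death with each effector and the helper. Death counts only if a no-effector patch stays healthy, so use Pikp-2, as the chimera is autoactive with Pikm-2. Absence of death counts only if the effector works, so confirm that AVR-PikD activates the wild type.

The last step decides the question. If Pwl2 activates the chimera and AVR-PikD does not, conclude that one specificity has replaced the other, and take the construct on to resistance testing.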